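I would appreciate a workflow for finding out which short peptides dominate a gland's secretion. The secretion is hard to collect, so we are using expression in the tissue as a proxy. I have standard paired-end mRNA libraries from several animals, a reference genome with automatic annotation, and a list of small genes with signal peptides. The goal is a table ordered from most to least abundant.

Build the table from coverage of each coding sequence (CDS). In these genes the CDS may be a small part of the transcript, and a long 3′ untranslated region (UTR) is sometimes covered far more deeply. Ordinary TPM averages over both, which can lift a scarce peptide to the top despite length normalisation.

1. Confirm that the libraries sample whole transcripts. This workflow does not suit 3′-tag libraries, which target UTRs by design.
2. Map to the genome with a splice-aware aligner. Check candidate CDS boundaries against the reads, since automatic annotation often misses or misdraws small genes.
3. Count only from each precursor's start codon to its stop codon. This matters most, because default exon counting includes UTRs. Assign multimappers fractionally and group paralogues you cannot distinguish.
4. Calculate depth = aligned bases within the CDS / CDS length, counting overlapping mates once. Counting whole fragments would favour tiny CDSs, which many fragments only partly overlap. Avoid quantifying against extracted CDSs that approach the fragment length.
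5. For each sample, calculate CDS-based TPM = 1,000,000 × depth / summed depths of all coding genes. Order genes by the replicate mean.
6. Also calculate whole-transcript TPM and the ratio of 3′ UTR depth to CDS depth. No cutoff is established, so compare with transcripts of similar length in the same library. Widespread 3′ excess suggests degradation combined with poly(A) selection. Isolated excess suggests a gene-specific effect or an annotation or mapping error.
7. Inspect coverage for every leading candidate and every large change in rank, making sure the mature peptide region has reads. Evenly covered genes should rank similarly both ways. When UTR reads cause the difference, keep the CDS rank.

The approach is reasoned but has not been benchmarked, and the cause and frequency of the imbalance are unknown. It also cannot account for translation, processing or peptide stability. If you can collect even a little secretion, compare the leaders with mass spectrometry.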